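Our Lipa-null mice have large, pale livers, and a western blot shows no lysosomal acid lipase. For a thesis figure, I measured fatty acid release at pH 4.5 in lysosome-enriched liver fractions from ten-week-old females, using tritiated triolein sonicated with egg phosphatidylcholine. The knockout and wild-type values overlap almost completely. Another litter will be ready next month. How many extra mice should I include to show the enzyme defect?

**Best answer:** Add phosphatidylinositol (PI) to the substrate and reassay your existing fractions before using more mice. Lysosomal acid lipase (LAL) is only fully active with negatively charged phospholipids. Other acid lipases in liver manage without them, so on phosphatidylcholine (PC) alone a true knockout can reach roughly the wild-type rate. Extra animals cannot resolve a difference that the assay does not produce.

Use 300 µM triolein with 45 µM PC/PI at 3:1 molar and, if available, 17 µM bis(monoacylglycero)phosphate. Sonicate in 100 mM sodium acetate, pH 4.5, then add 5% fatty-acid-free albumin. Mix with an equal volume containing 50 µg sample protein and leave for an hour at 37 °C.

Keep your old emulsion alongside, and test each with vehicle and 20 µM Lalistat 2. Subtracting the inhibited rate estimates LAL activity, which should be close to zero in your nulls. Expect the genotypes to separate further with PI. Evidence for complete overlap on PC is limited, so let this paired run show what happens in your colony. Check lysosomal enrichment too, as those fatty livers may fractionate poorly.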